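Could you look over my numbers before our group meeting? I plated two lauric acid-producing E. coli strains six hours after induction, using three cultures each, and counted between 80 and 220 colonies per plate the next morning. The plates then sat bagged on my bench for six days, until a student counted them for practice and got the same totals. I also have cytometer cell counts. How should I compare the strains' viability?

Go ahead with your next-morning counts. Such counts mislead when product-stressed cells keep forming colonies over several days, which makes a slower strain seem less viable. Your student's totals show that neither strain added colonies in six more days, so there is no late growth to wait for.

Divide each count by the volume plated in mL and by the fractional dilution, then divide that CFU/mL by the cytometer's cells/mL. Compare the resulting culturable fractions, showing the variation among your three cultures. These samples need no further incubation.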